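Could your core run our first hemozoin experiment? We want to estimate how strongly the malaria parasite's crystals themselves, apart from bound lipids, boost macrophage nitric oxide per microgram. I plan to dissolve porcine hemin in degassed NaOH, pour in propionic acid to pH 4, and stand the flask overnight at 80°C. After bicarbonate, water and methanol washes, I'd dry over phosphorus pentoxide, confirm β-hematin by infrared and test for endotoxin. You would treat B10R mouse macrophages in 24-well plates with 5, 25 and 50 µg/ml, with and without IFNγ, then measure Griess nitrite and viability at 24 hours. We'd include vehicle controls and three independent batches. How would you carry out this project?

Synthetic β-hematin appeals to me here because it shares hemozoin's chemical structure without carrying parasite lipids, proteins or DNA. Endotoxin could mimic a response, particularly with IFNγ, but you are testing for it. Residual free heme could also alter nitric oxide output, although the bicarbonate washes address that. Your viability measurements cover toxicity, and insoluble pigment should largely stay out of the cleared supernatant used for the Griess reaction.

I am less comfortable with whether a microgram of this product represents a microgram of parasite crystals. Pouring acid into alkaline hemin causes abrupt precipitation. Overnight heating converts much of that material to β-hematin, but tends to leave small, irregular, aggregated crystallites mixed with poorly ordered material. The parasite makes fairly uniform, faceted crystals, roughly half a micrometre to a micrometre long.

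Macrophages encounter surfaces and whole particles, so those differences affect exposed area, settling and uptake at a given mass. For similar shapes, crystals five times smaller offer roughly five times the surface per microgram. Infrared confirms the iron-carboxylate linkage but cannot establish size or shape, and three batches could simply reproduce the same mismatch. That might be tolerable for asking whether β-hematin has any activity, but it could bias your potency estimate in either direction.

I would therefore make two changes before running the cell experiment as you describe. I would grow the crystals slowly from hemin in anhydrous DMSO and methanol with 2,6-lutidine, allowing weeks or longer to obtain more parasite-like material. I would then accept each batch only after electron microscopy and powder X-ray diffraction show hemozoin-like dimensions and crystallinity. I am fairly confident that rapid precipitation risks an unrepresentative answer, though I cannot predict how large the error would be.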